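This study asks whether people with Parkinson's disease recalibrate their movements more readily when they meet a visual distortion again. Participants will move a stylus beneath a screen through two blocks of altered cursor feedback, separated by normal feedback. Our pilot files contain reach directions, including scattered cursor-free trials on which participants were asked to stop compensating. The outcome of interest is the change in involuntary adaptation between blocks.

Measurement. Scattered probes will not serve as the outcome. They can retain some deliberate aiming, which is much greater early in relearning, and so create false implicit savings. We will instead use a 15° clamp, explained as uncontrollable and to be ignored, for 80 four-target cycles per block. Ten straight, no-feedback cycles will follow each block after identical pauses.

Washout. The clamp will reverse until median hand angle remains within 5° of the target for six cycles. At least thirty veridical cycles will follow, with one-minute breaks to detect rebound.

Control. Because washout feedback itself reduces later adaptation, separate patients will receive matched veridical practice before their first clamp. Any reduction in relearning will be judged against them.

Tests. We will compare cycles 3–7, the final ten cycles, and aftereffects using two-sided tests, and whole curves using cluster permutation. Early differences are less certain and require larger samples.

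Validity. We will check for stable reaction times, aftereffects approaching late learning, and no reported re-aiming. Conclusions will cover recalibration only.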